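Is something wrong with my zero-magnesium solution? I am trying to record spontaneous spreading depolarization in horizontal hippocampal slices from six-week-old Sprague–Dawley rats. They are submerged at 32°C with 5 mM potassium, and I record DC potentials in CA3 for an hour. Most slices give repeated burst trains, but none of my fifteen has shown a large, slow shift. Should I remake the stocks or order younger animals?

Your solution is probably fine, because this is how submerged rat slices normally behave. Roughly three quarters develop seizure-like events, while spontaneous spreading depolarization (SD) is rare or absent. Going down to three weeks is unlikely to help, and neither is adding flow beneath rat slices.

Change the species or the chamber. If you need submersion, use mouse slices with solution passing above and below at 5–7 mL/min. Expect SD in around eight out of ten, dropping to around two out of ten if only the top is superfused. If you must keep rats, move to a true interface chamber, or evoke SD with focal potassium if it need not be spontaneous.

The exact rates come from a single laboratory and may vary with strain, so test your rig with mouse slices, two-sided flow and your current stocks. Look for a shift near −3 mV with a slowly traveling rise in light transmission. When reporting your rats, give the 95% upper bound of about 3/n. That is 20% for fifteen slices, and higher if they cluster by animal.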